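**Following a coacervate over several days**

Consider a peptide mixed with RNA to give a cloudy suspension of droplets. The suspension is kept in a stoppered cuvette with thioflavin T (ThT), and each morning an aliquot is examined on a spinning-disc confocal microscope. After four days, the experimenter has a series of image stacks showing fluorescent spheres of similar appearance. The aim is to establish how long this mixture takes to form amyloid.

A condensate can be ThT-bright before it contains any fibrils, probably because its viscous interior hinders rotation of the dye. It may then look just as round and bright after the sample has formed amyloid. Scoring fluorescent spheres therefore dates conversion too early, while demanding extra brightness may never detect it. Brightening should not be required, even as one criterion among several. Take the timing from the entire suspension.

1. Place a fresh mixture containing 10–20 µM ThT in a thermostatted fluorometer. Read every 15 minutes from mixing, with excitation at 440 nm and emission at 485 nm. Seal all cuvettes, agitate them identically, and choose a gain that keeps preformed fibrils on scale.
2. Subtract a blank of buffer, dye and RNA. If available, follow a variant that condenses without forming fibrils to gauge drift.
3. For traces rising clearly above drift, calculate f(t) = (F(t) − F0)/(Fplateau − F0), where F0 is the fresh-droplet signal. Report the time at which f = 0.5 across independent preparations. This need not be when half the peptide has converted.
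4. Assign separate half-times to two-phase traces, prolong runs that are still climbing, and describe flat traces as no conversion detected.
5. Examine fresh and aged aliquots by negative-stain electron microscopy. Conversion requires a sustained rise together with new, unbranched fibrils. These may be labile, so they need not survive detergent.
6. Check that preformed seeds shorten the half-time and that fibrils also form without dye. Keep the confocal stacks as a record of morphology.

The evidence for unchanged brightness is limited and visual. Some condensates may brighten, which you can check against their bulk curves. Bulk fluorescence cannot place fibrils inside or outside droplets, and fibrils that bind ThT poorly need an electron microscopy time course. Proof of cross-β structure requires diffraction or structure determination.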